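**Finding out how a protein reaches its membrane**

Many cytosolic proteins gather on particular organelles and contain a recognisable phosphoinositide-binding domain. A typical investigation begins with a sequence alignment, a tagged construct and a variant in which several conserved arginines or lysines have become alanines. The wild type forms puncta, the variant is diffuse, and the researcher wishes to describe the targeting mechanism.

Basic residues assigned to a lipid pocket can instead support association with a protein. A combined mutant may therefore lose two attachments at once, exaggerating the importance of lipid. In the TKS5 PX domain, R42A removes detectable lipid binding with little effect on endosomal recruitment, whereas R93A largely spares lipid binding but abolishes MT1-MMP association and recruitment.

Accordingly, change one residue at a time and test every variant for both lipid binding and co-immunoprecipitation with proteins of the target membrane, including the compartment marker. Use the whole protein and the domain alone, since binding through other domains says nothing about this one.

Take variants with only one defect to the microscope, and measure intensity in segmented compartments with construct and partner expression matched. Corroborate them by acutely depleting the lipid and by deleting the partner's cytosolic tail in cells without the endogenous partner. Credit both inputs when these approaches agree.

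Each domain needs its own residue assignments, and some functions cannot be separated. With only a combined mutant, report that the intact domain is required and leave the lipid contribution open.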